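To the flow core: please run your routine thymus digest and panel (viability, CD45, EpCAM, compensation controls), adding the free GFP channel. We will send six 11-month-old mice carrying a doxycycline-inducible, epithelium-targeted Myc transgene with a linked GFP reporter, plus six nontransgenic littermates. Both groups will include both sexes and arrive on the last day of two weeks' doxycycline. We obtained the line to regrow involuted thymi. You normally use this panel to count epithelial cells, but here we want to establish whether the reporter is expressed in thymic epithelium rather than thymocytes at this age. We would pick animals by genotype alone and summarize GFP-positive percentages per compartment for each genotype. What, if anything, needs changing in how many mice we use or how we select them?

The measurement is the fraction of live cells with green fluorescence above background, compared between EpCAM-positive, CD45-negative epithelium and a CD45-positive compartment dominated by thymocytes. Aged thymic stroma can be autofluorescent, which could mimic expression. However, the nontransgenic littermates share age and doxycycline exposure, so they supply the appropriate background for each compartment.

Real expression could be missed if involuted thymi yield too few epithelial cells, and two weeks of Myc induction cannot be assumed to have regrown them. Yet even 500 epithelial events estimate a percentage to within about four or five points, and the core routinely recovers this population. If regrowth does occur, unequal thymus sizes would affect total counts without obscuring which compartment is green. Reporter decay is also of little concern, because the mice arrive on their last day of doxycycline and GFP should outlast the digest.

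Thymocytes could appear positive by adhering to epithelial cells, and phagocytes could acquire epithelial GFP. Conjugates should carry both EpCAM and CD45, placing them outside either gate, while phagocytes are too small a share of CD45-positive cells to resemble widespread thymocyte expression.

That leaves selection and numbers. Choosing by genotype alone might include poor responders, but their frequency is part of the answer, and choosing by thymus size or apparent response would bias it. Sex influences involution, but both sexes are represented and the key comparison is between compartments within each animal. Six transgenic mice would be thin for estimating a sex difference, but are enough to show whether localization is consistent, even if one digest fails.

Nothing needs changing in the number or selection of mice. Proceed with six per genotype as planned.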